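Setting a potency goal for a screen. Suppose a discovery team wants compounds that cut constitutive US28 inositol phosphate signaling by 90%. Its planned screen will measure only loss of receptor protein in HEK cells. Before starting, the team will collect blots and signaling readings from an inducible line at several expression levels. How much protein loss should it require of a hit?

US28 signaling falls far less than its protein does. Expect roughly half the raw signal after removing over 90% of the protein, so a 90% depletion goal would pass strongly active cells.

That guide rests on one clone, so calibrate locally. Include matched receptor-null cells, confirm that full expression exceeds them, and plot (reduced − null)/(full − null) against protein. Set the goal where this ratio reaches 0.1, and confirm hits by measuring signaling. If no measurable protein level gets that low, screen on signaling directly.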